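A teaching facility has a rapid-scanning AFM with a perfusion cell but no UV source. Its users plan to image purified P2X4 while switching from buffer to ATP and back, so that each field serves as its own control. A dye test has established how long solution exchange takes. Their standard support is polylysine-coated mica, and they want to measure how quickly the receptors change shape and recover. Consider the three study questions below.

An AFM movie records how a protein behaves while attached to a surface, and the attachment can alter that behavior however the ligand is delivered.

**1. Is the standard support suitable?**

It is better kept for still images. On polylysine, P2X4 can need millimolar ATP and minutes to make changes that take seconds when it is loosely held. The coating may restrict the subunits or capture ATP. Perfusing more ligand could therefore yield clear pictures with misleading timing.

**2. How should the users collect and analyze their movies?**

They should weaken adsorption and compensate for movement afterward. First, they cover freshly cleaved, uncoated mica with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature. They rinse into 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl, leaving out calcium because it can suppress the wider lobe separation. Next, they adsorb protein for about 30 minutes and rinse gently, aiming for ten or more isolated particles in view.

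They record a baseline at two frames per second, gently perfuse ATP, with 200 µM as a reasonable starting point, and finally return to buffer. They locate the particles afresh in each frame, align them and average about ten at each time after the switch. Changes faster than solution exchange cannot be timed. If flow dislodges the receptors, they should use a supported bilayer.

**3. What would make the result convincing?**

A buffer-only switch should have no effect, and washout should restore the resting shape. Lobes should travel together as one receptor and be visible in single particles and unsymmetrized averages, without preselecting lobed molecules. Receptors in a bilayer provide a further reference. Neither the coating's mechanism nor the separate benefit of KCl is established, so the users should compare supports at the same pH and flow. Lobe separation alone will not demonstrate pore dilation.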